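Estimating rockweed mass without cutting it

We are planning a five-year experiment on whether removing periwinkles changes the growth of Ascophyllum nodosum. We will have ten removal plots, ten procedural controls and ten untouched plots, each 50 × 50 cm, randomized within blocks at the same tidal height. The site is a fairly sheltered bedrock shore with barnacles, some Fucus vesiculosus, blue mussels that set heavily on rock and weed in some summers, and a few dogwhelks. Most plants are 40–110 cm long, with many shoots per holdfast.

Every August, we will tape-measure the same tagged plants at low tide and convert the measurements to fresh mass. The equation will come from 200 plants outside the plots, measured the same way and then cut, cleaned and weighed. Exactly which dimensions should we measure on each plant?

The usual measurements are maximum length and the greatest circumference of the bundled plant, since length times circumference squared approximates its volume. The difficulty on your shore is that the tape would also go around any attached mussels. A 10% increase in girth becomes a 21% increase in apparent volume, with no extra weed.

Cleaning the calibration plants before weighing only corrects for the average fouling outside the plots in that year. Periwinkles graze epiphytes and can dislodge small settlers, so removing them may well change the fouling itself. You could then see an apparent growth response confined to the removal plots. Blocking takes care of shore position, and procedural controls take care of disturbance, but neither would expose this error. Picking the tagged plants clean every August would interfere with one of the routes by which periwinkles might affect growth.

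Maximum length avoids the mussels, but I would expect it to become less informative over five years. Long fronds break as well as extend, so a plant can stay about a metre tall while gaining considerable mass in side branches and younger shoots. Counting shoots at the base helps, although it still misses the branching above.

Could you get at that branching without harming it? In a clean year you could, but mussels hold on with byssus threads, which are likely to stitch the branches together after a heavy set. Teasing them apart to count or bundle them risks tearing off weed, and next August that loss would read as poor growth. The calibration would give no warning, because those plants are measured only once.

I would therefore give up some detail about the canopy and take the girth where the shoots emerge together from the holdfast. Unlike a count, this registers thickening as well as new shoots, and it needs no untangling. The equation will probably be less precise, so plot totals will deserve more trust than small changes in single plants.

Measure two things on every tagged and calibration plant: length to the longest tip, and circumference around all shoots 2 to 3 cm above the holdfast. Predict log mass from the log of their product, and use the same tape height and tension every year.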